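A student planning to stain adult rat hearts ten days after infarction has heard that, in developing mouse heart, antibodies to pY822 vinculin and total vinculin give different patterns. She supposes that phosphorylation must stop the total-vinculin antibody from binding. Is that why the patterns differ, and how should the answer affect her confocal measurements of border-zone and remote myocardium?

The difference itself is established. In fixed developing mouse heart, total-vinculin monoclonals label adhesions, whereas pY822 appears chiefly as cytoplasmic puncta. These are absent from newborn Y822F hearts and therefore depend on that residue.

The explanation is unsettled. Phosphorylation may alter vinculin's shape so that the monoclonals cannot bind. The puncta could instead contain too little vinculin to be seen beside bright adhesions, or a fragment without the relevant epitopes. Under any of these explanations, selecting pixels by total vinculin loses real signal.

In the rat border zone, one to two weeks after injury, pY822 increases in the cytoplasm and also concentrates at intercalated discs. Measuring only the conspicuous discs would miss part of the response.

Prepare single-stain and no-primary controls. Without matched Y822F tissue, treat adjacent sections with phosphatase, which shows dependence on phosphate without identifying the protein. Label discs with N-cadherin, frame entire myocytes, and take thresholds from the negative controls. Then compare border and remote regions for both cytoplasmic and disc pY822, using no total-vinculin mask.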